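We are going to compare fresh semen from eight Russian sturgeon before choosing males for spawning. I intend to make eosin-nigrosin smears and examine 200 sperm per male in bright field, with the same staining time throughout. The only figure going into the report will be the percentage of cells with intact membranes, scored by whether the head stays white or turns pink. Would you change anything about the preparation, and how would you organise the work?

Keep your eosin-nigrosin. Stain choice becomes a problem in this species when you measure dimensions, because two minutes of plain eosin on unfixed cells, or standard Diff-Quik, swells the heads and shows tails poorly. Your report depends only on whether dye enters the cell. Head size and tail visibility play no part in that score, and eosin-nigrosin remains suitable for it.

1. Keep water and urine out of the semen, and process each sample promptly.
2. Mix the semen with stain at your usual ratio and for your usual time, then smear it and let it dry.
3. Code the slides so that the scorer cannot identify the males.
4. Work across separate fields until you have counted 200 sperm. Score white heads as intact and pink heads as damaged, using one rule for partly coloured cells.
5. Divide the intact count by the total and multiply by 100.

Run the eight males as planned, and use those percentages when you choose your spawners.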